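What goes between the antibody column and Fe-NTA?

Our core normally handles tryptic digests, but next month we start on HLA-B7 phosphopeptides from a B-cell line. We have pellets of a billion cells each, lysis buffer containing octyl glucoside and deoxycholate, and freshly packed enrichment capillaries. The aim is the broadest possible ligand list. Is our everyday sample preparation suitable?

Most people desalt on C18, which can sacrifice hydrophilic ligands and co-elute ion-suppressing detergents and polymers. Holding acetonitrile down to exclude β2-microglobulin can also cost up to about a fifth of the peptides from hydrophobic alleles. I would switch to hydrophilic interaction (HILIC).

Supplement your lysis buffer with Benzonase (100 U/mL) and MgCl₂ (2 mM), leaving out EDTA. Otherwise, co-purifying DNA may block those capillaries.

For cleanup, spin 10 µL of polyhydroxyethyl aspartamide onto a glass fiber plug at 350 × g. Make a binding solvent of 90% acetonitrile and 20 mM ammonium formate, pH 3. Pass through 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water, then binding solvent twice. Apply peptides dissolved in 10 µL of 200 mM ammonium formate and diluted with 90 µL acetonitrile. Wash once with binding solvent and elute with 2 × 100 µL of 50% acetonitrile/0.2% acetic acid.

Dry well. In a hood, add 80 µL anhydrous 3 M methanolic HCl, stop at 15 minutes, dry, and repeat.

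HILIC's advantage is not firmly established and may shrink with clean samples or trifluoroacetic acid-based C18, so try both on a divided eluate.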